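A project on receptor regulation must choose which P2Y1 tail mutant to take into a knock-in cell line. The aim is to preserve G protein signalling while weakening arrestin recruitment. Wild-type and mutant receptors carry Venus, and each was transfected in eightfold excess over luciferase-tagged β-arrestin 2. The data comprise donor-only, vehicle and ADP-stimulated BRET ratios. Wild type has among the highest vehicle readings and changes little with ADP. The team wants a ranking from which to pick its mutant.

The usual ranking uses ADP minus vehicle, but this subtraction discards any recruitment that happened before ADP arrived.

To see the consequence, take a simplified binding model with receptor abundance R, active fraction p and arrestin dissociation constant K. The bound fraction of arrestin is pR/(K + pR). If ADP raises p from p₀ to p₁, then

ΔBRET ∝ p₁R/(K + p₁R) − p₀R/(K + p₀R).

Constitutive activity makes p₀ positive, so at large R both terms approach one and cancel. A mutant that binds arrestin more weakly escapes this saturation and can appear to respond better than wild type. Reducing R restores the difference, until receptor becomes too scarce to give a signal.

For each construct, therefore, hold arrestin plasmid at 100 ng and screen 1–1,000 ng receptor plasmid, balanced with empty vector. Measure vehicle, 10 µM ADP and 1–10 µM MRS2500. This inverse agonist reduces p, so a large fall alongside little ADP response exposes saturation. Locate the largest reproducible ADP rise for wild type, then rank mutants at matched receptor expression, checking that none remains on its basal plateau.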